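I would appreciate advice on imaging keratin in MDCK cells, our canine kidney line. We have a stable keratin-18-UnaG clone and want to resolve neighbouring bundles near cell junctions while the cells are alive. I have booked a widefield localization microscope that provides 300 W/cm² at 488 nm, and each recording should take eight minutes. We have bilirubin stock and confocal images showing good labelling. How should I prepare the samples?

Most people would use well-aerated medium, reasoning that the cells and UnaG's oxidative blinking both require it. The trouble is that oxygen makes molecules go dark about five times sooner, often before they are detectable, and sustained illumination can arrest unprotected cells. Combining a scavenger with bilirubin keeps the blinking, raises photons per event and limits light damage.

Start from high-glucose DMEM without phenol red, with 2% w/v glucose and 75 mM HEPES at pH 8 to counter acid production. At the microscope, supplement it with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Use plenty, record at your planned intensity with exposures a little above 150 ms, and swap back to growth medium when finished. Where bundles produce overlapping spots, use less bilirubin and keep the enzymes.

Protection is established only for Cos7 cells, so test your clone. Compare illuminated and untouched cells over several hours, including organelle motion, because shape and viability stains can miss arrest. An enzyme-free dish will show whether your photon yield has improved.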